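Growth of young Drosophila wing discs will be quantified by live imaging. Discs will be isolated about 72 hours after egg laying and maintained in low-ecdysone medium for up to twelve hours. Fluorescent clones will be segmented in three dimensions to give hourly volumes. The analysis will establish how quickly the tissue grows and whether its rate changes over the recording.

Primary estimates will come from cultures supplemented with 8.3 ng/ml adenosine deaminase. This enzyme removes extracellular adenosine, a possible brake on proliferation. In unsupplemented medium, young discs can appear normal yet slow down, biasing rates downward. Because the benefit and best dose remain unquantified, vehicle-treated siblings will run alongside from dissection. We will plot ln(V₂/V₁)/(t₂ − t₁) hourly and compare late growth and mitoses. No plateau will be attributed to insulin shortage or an intrinsic limit before that comparison is complete. Methoprene will be omitted, as it reportedly does not help.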